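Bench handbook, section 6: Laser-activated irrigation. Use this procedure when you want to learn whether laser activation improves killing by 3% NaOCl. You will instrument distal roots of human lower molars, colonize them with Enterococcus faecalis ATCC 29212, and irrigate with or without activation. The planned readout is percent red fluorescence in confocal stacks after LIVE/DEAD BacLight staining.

1. Instrument with saline, sonically activate 17% EDTA, and rinse with ultrapure water. Preparation with NaOCl plus EDTA makes even uninoculated dentin stain red, inflating percent red.
2. Run uninfected roots through both irrigation arms, because NaOCl treatment also produces background.
3. Stain and image everything identically, so the controls are comparable.
4. Before scoring, try excluding the background estimated from each arm's controls. This is a starting approach, as standard criteria are lacking.
5. Compare arms on bacterial signal alone. Where it is inseparable from dentin, use culture, which needs no fluorescence.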